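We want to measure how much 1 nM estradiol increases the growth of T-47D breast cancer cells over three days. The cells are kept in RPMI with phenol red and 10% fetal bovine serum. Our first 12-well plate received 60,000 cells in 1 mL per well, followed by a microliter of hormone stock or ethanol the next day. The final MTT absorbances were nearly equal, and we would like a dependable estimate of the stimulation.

Breast cancer cells condition their medium with factors that promote growth and weaken their response to estradiol. As a rough model, the concentration of these factors is

C ≈ s × N × t / V,

where s is secretion per cell, N is cell number, t is time since complete replacement and V is volume.

Estradiol dose does not appear here, so raising or repeating it clears nothing. Topping up increases V only modestly and retains everything already secreted. Nor does a flat result imply saturation, since the serum contributes only about 7 pM estradiol.

That leaves N and t. To lower N, seed about 10,000 cells/mL. To reset t, remove all the medium after overnight attachment and again every 24 hours. Refill each time with warm, fresh medium containing 1 nM estradiol or matched ethanol.

Replacement also tends to slow control growth, so calculate (treated − blank)/(vehicle − blank) with identically handled vehicle wells, and verify by counting.

The factors are unidentified and the evidence is limited, so run unchanged wells alongside to measure your own gain.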